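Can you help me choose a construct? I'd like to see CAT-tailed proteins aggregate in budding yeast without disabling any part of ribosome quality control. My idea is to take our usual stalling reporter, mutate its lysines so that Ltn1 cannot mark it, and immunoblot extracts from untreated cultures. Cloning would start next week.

That change may give you only tails, as it does for GFP stalled at rare arginine codons. Build triple-HA Protein A ZZ, then a hammerhead ribozyme and in-frame GFP, without lysines or an intervening stop. It produces a smear where aggregates run, although evidence is thin and rests on migration. Keep every element, because which one matters is unknown. Spin lysates gently, boil in SDS and transfer the whole gel, comparing wild-type with rqc2Δ cells. Adopt the construct only if it shows a smear near the wells that requires Rqc2.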